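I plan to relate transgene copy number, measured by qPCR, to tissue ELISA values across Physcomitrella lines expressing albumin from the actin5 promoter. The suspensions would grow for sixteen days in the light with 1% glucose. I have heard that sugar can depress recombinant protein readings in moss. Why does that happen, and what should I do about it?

Nobody knows why. Reduced synthesis, faster breakdown, and phenolics masking the protein during extraction or assay are all candidates. The effect itself is clear in one actin5 line: a fortnight in lit flasks with 1% glucose cuts measurable product per gram more than tenfold, with no detectable growth benefit. Should your lines respond unequally, that would distort the relationship with copy number. Save the yield booster, 10 µM NAA, for later production runs, and grow this whole panel under lights in Knop ME with no sugar.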